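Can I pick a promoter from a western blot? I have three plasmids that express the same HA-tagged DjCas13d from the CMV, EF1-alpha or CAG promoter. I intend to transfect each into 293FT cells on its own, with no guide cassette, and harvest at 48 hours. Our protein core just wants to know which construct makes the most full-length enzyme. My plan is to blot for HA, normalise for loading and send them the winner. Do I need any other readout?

Yes, you can choose from the blot, and it is the only readout you need.

Protein level becomes a poor guide when people use it to argue that a knockdown is clean. When DjCas13d is guided to a plentiful transcript in 293FT cells, hundreds of other genes typically change, and the enzyme's own level can stay steady throughout. In that kind of work you would default to hfCas13d and compare the pair using an untargeted reporter, as findings vary from one group to another.

Your plasmids carry no guide, so nothing is being targeted. You also aren't attributing any gene changes to the loss of a transcript. You want to know how much protein each promoter yields, and a western measures that directly.

1. Seed equal numbers of cells and transfect equimolar amounts of the three plasmids, making up the total DNA with an inert carrier. Include an untransfected well to reveal background bands.

2. Repeat the transfection on three separate days, so that one unusually good well doesn't decide the outcome.

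3. At 48 hours, lyse all wells in the same buffer with protease inhibitors, and measure the protein concentration.

4. Load equal amounts, keeping the three promoters together on each gel. Add a dilution series of one lysate to establish the range in which signal tracks loading.

5. Stain the membrane for total protein, probe for HA and take an unsaturated image.

6. Quantify only the full-length band. Subtract the background, divide by that lane's total protein, and compare the promoters within each blot before averaging across days.

Send the core the construct with the highest consistent signal. If two are too close to separate, send whichever plasmid is easier to prepare.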